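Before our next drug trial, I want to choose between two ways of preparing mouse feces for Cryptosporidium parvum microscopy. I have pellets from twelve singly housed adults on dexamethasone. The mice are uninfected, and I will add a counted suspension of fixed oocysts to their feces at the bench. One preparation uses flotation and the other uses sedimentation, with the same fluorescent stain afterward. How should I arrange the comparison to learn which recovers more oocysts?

Run an ordinary paired recovery experiment with the pellets you have.

Living alone matters when oocysts come from an infection in the mouse. Dexamethasone-treated adults can shed less often and much less heavily than they would in fours, which weakens a trial's controls. Your oocysts come from a pipette, so housing cannot lower the number going into a tube. The donors can stay as they are.

1. Homogenize each donor's feces separately and divide the material into equal weighed portions. Giving both preparations the same material removes donor differences from the comparison.

2. Count the fixed stock in replicate, and mix it between additions so that settling does not change the amount delivered.

3. For each donor and preparation, set up a blank and low, middle and high additions spanning the counts you expect to measure. Collect over several days if you need more material.

4. Assign portions randomly to the preparations, and process each pair in the same session. Code the slides so that the reader does not know their origin.

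5. Scale each slide count to the whole portion. Percentage recovery is 100 × oocysts recovered ÷ oocysts added. Keep zero counts, and use the blanks to check for debris mistaken for oocysts.

6. At each level, subtract sedimentation recovery from flotation recovery for each donor. Report the mean difference with its 95% interval, which for twelve donors is the mean ± 2.20 × s/√12, where s is the standard deviation of the differences.

7. Prefer the preparation with higher and steadier recovery, paying particular attention to the lowest level, where successfully treated animals will fall.

Fixation can change how oocysts float, so confirm your choice on samples preserved exactly as the trial samples will be.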